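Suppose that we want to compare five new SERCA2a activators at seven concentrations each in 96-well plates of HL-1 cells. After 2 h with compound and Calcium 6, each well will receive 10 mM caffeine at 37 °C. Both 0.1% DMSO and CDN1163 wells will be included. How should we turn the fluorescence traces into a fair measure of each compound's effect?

Begin with how a trace forms. Fluorescence rests at B until caffeine opens RyR2, and released Ca²⁺ drives it to a peak P. The rise, A = P − B, is usually read as store content.

The signal then falls as removal of Ca²⁺ outpaces its arrival. A doesn't describe this phase, so we need a second quantity: half-decay, the time from P down to B + A/2. A 10 s baseline and readings every 2 s for 3 min supply both.

Now choose a reference. Setting CDN1163 to 100% would describe a pure gain in amplitude only if it left half-decay alone. In these cells it increases both with dose, taking half-decay from a few seconds to just under a minute. Equal heights therefore need not mean equal effects.

Vehicle carries neither change, which makes A(compound)/A(vehicle) the appropriate score. Plot this ratio and half-decay across all seven concentrations. Use CDN1163 to verify responsiveness, and accept it as a clean standard only at a dose whose half-decay is about that of vehicle.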